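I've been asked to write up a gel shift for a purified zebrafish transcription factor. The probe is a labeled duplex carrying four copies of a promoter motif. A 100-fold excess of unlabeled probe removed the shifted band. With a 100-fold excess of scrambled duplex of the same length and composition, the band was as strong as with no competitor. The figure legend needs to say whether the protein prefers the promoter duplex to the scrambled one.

Abundant competitor can make up for weak affinity, so even a selective protein can lose its shift to 100-fold random DNA. Had both competitors erased this band, I would measure affinities directly for each strand, the duplex and scrambled controls before calling the protein nonspecific. But the scrambled duplex left the band intact at a dose where the motif removed it. Excess DNA has hidden nothing, and the claim concerns only the two duplexes tested. The usual reading holds. I'll write that the protein prefers the promoter duplex to its scrambled control.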